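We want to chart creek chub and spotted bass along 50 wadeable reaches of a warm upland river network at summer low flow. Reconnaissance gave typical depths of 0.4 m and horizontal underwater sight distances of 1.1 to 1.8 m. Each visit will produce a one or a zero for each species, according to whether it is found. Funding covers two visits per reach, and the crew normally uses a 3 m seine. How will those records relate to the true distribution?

Collect the records by snorkeling, moving upstream through 100 to 200 m at about 2 m per minute in daylight. The reason follows from how zeros arise.

A reach is occupied with probability ψ, and a visit finds resident fish with probability p. After k independent visits, residents remain unrecorded with probability (1 − p)^k. The expected fraction mapped as occupied is therefore ψ[1 − (1 − p)^k].

With k fixed at two, only raising p closes the gap. For open-swimming chub and bass, replacing a small seine with observers often doubles or triples it. As an illustration, p = 0.25 reveals 44% of occupied reaches, whereas p = 0.6 reveals 84%.

Choosing the net in hazier reaches assumes that its p holds steady, but both methods lose detection, and snorkeling can still lead near 1 m. Depth raises p only for snorkeling, up to about 0.4 m.

To check locally, seine after snorkeling at some reaches and fit an occupancy model with logit(p) = method × (species + clarity + depth + depth²) + velocity + temperature, including main effects. Compare the resulting miss probabilities and their intervals.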